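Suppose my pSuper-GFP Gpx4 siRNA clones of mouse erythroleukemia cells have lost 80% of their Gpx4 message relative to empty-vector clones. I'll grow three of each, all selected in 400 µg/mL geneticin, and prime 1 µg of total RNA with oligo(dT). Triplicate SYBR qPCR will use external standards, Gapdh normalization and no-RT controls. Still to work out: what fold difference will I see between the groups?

An 80% loss leaves 20% of the message, so I expect normalized Gpx4 to be fivefold lower in the siRNA clones. At close to 100% amplification efficiency, that means Gpx4 crosses threshold about 2.3 cycles later relative to Gapdh.

The ratio would be distorted if making these clones had shifted Gapdh, but only if it shifted differently in the two groups. Both carry the same backbone, express GFP and have been through the same transfection and geneticin selection, so those effects should cancel. These are also stable clones, long past the acute stress of transfection. That leaves an effect of the hairpin or of Gpx4 loss itself, and Gapdh would have to halve to make fivefold look like 2.5-fold. I have no reason to expect that in growing, uninduced cells, and with 1 µg of RNA in every reaction, a shift that large would show in the raw Gapdh values.

The simple calculation holds. I should see about a fivefold difference, with the siRNA clones scattered around 0.2 of the empty-vector level.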